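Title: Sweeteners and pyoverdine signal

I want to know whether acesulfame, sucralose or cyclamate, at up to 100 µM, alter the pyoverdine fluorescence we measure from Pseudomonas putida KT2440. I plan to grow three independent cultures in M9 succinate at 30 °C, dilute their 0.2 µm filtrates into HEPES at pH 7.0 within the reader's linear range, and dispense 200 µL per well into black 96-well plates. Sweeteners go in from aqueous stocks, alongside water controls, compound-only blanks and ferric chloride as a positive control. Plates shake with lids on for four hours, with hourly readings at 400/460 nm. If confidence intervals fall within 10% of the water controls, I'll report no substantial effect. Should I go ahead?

Once pyoverdine passes through the filter, it has left the cells behind, so nothing should make more of it or take it up. I'm therefore considering whether the sweeteners change the fluorescence of existing pigment, which matches your question about the measured signal.

In the well, the molecule responds mainly to pH and metals. HEPES at pH 7.0 should easily handle 100 µM sweetener, and the accompanying sodium or potassium is trivial. Trace iron in the buffer would affect water controls equally, while a sweetener would need substantial metal contamination to matter at this dilution. Ferric chloride will show that the pigment is still free to be quenched.

Then I follow the light. Acesulfame absorbs well down in the ultraviolet, and sucralose and cyclamate have no relevant chromophore, so none should screen excitation at 400 nm or emission at 460 nm. Compound-only blanks cover fluorescent impurities, and working within the linear range keeps saturation from hiding a change.

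During the four-hour wait, the pigment sits mostly in a lidded black plate and receives only a few brief readings, so bleaching should be slight. Evaporation from 200 µL should be modest, and any slow oxidation or adsorption is shared by the water controls read at the same times. Binding or collisional quenching should appear well within this window. Even a stray cell would have little time to grow in diluted spent medium.

I'm fairly confident that none of these risks is large enough to mislead you, so go ahead as planned. Intervals within 10% of the water controls would support no substantial effect on pyoverdine fluorescence in these filtrates at up to 100 µM.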